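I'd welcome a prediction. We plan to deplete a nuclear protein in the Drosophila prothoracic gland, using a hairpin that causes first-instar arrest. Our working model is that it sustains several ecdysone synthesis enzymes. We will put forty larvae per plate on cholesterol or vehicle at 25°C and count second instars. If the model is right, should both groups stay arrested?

You are judging a long process by its first transition. A damaged system can often meet a modest requirement while failing a greater one, so an early readout exaggerates recovery. Drug-treated Leishmania parasites, for instance, can look alive by staining although their cultures mostly fail to regrow. Intact membranes do not establish an ability to divide.

Your equivalent of looking alive is reaching the second instar. Even if your model is right, expect most cholesterol-fed larvae to get there, then stay small and stall. RNAi leaves some activity, which probably converts the added substrate into enough hormone for one molt. You could thus discard a correct model in favour of a transport defect.

Beating vehicle at that stage locates nothing, with cholesterol or with 7-dehydrocholesterol. Feed both, along with 5β-ketodiol, 5β-ketotriol and ecdysone, and record the furthest instar on day 5. Compare each third-instar fraction with the ecdysone group's. Your model predicts a progressive rise along the series if the affected enzymes span the pathway, whereas a defect confined to one step or a few neighbouring steps predicts a jump, and a supply defect predicts normal development on cholesterol. Since dose or uptake could also create a gradient, confirm one by measuring enzyme transcripts in dissected ring glands.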